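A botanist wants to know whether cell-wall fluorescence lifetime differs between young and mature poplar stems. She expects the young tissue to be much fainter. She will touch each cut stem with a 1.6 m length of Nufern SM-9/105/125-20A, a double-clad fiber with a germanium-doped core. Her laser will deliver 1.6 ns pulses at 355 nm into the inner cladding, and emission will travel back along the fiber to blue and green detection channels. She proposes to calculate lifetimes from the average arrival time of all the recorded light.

Question 1. Why could her calculation show an age difference even if the true lifetimes are equal?

Answer. The recorded light includes fluorescence from the fiber, which reaches the detector before the stem's. Filters cannot separate the two where their spectra overlap. The early light adds to the apparent intensity and lowers the average arrival time by its share of the signal multiplied by its lead. Suppose that it leads by 16 ns and supplies 2% of the light for a mature stem but 15% for a young one. The lifetimes would be about 0.3 ns and 2.4 ns too short, creating a false difference of about 2 ns.

Question 2. What should she check before collecting her data?

Answer. She should see whether her own assembled probe separates the pulses cleanly. At roughly 10 ns per meter for the return journey, her fiber delays the stem's signal by 16 ns, which is enough with this fiber and launch, although a slower detector might blur the gap. Using her intended laser power, she should save raw waveforms in both channels with the tip in saline and then on the faintest young stem. The saline signal must stay below saturation and be back at baseline before the stem's pulse begins. If it lingers, she should first try more fiber, and turn to blank subtraction if the overlap persists.

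Question 3. Given a clear gap, how should she obtain the lifetimes?

Answer. She should start a time gate at the low point between the pulses and extend it through the stem's complete rise and decay. Within that window, she multiplies each time by its signal, sums the products and divides by the total signal. Subtracting the instrument response's mean time, with fiber transit included, gives a lifetime that stays steady as brightness varies. She should keep her probe and compare young and mature stems using the later pulse alone.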